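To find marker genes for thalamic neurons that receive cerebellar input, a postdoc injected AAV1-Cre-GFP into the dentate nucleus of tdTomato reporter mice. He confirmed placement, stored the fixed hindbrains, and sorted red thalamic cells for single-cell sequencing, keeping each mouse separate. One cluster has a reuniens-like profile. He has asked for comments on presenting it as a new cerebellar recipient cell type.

These cells may owe their label to parabrachial input. Even a well-placed injection can infect parabrachial neurons, probably via the superior cerebellar peduncle, and they can pass Cre to reuniens. Sequencing cannot identify who supplied it.

Section the stored hindbrains and survey the whole ipsilateral parabrachial nucleus. At matched exposure, nuclear GFP approaching the injection core's brightness is a rough sign of direct infection. Remove substantially affected mice, recluster, and check whether the cluster tracks trace infection in the remainder. Even if it persists, leave its input unassigned until independent tracing confirms it.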